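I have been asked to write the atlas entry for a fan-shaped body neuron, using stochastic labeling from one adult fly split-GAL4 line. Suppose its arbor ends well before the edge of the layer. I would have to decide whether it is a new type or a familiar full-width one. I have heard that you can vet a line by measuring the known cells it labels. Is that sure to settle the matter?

It does answer a useful question: is this line shortening cells generally? I need to ask, because one line with partial fan-shaped body arbors is reported to cut short types that other lines show whole. Counting more examples of my cell would only repeat any such distortion.

So I will find known layer-spanning types in the existing images and take arbor width over layer width. I will do likewise in an unrelated line, with the same reporter and several brains each. If mine are short, my target's width may be too low. If they span the layer, then yes, I can regard a line-wide problem as unlikely.

That still won't establish this particular cell's shape. For that I need it identifiable in a different driver, ideally without either of my hemidrivers. If there isn't one, I will try electron microscopy, though one brain says little about variation. Once an independent source reproduces the partial arbor, I can commit to it.

My draft will say "putative," give the line and example count, and ask modelers to run both widths.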